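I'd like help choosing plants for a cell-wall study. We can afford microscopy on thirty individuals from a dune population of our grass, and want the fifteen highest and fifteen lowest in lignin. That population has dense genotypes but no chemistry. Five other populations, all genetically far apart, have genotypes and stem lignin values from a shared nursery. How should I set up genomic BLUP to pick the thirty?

Everything you learn about the dune plants will be borrowed from other groups, so take care over how the model treats grouping. Terms that soak up group differences can also soak up useful signal, and unrestrained slopes may behave wildly on new cases.

The tempting terms here are a population factor or marker principal components, fitted as fixed effects as in association mapping. If they blur the dune ranking, your two extremes will be more alike than they need be, and you could miss a real anatomical difference. For an unseen population, the factor tends to shave accuracy, while components now and then cut it drastically. Those explanations are only probable, and labs' findings conflict, so verify this with your lignin data.

Correct the values for nursery blocks and assay batches without centring each population. Build one relationship matrix for all six populations, fit an intercept and random genetic values, and take the fifteen dune plants at each end of the predictions. Before cutting sections, remove each measured population from training in turn and see how well each candidate model orders its members. A tie under random cross-validation won't settle this. Weigh the worst loss along with the mean, and stay with the plain model unless another consistently beats it.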